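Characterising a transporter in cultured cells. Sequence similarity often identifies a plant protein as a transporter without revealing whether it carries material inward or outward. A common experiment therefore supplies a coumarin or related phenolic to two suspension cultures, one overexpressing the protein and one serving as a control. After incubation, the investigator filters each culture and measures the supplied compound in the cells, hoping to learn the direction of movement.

Count the conjugates together with the parent compound, on both sides of the filter. With these molar totals for cells (C) and medium (M), calculate retention as C/(C + M), and verify recovery against the dose. Relative to controls, reduced retention and an enriched medium signify net export, while the opposite signifies import.

The parent alone is unreliable because rapid glycosylation can put most cellular substrate beyond the assay's view. An exporter may empty much of this reserve yet leave more free compound inside. How often this happens is unknown, so compare both readings.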